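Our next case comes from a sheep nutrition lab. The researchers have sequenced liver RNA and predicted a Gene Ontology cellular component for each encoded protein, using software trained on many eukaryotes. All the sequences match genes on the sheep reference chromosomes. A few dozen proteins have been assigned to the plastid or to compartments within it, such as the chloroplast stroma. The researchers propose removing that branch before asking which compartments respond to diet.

Should we let them? Recall when removing a whole branch does harm. It happens when a broad term was defined around one group of organisms, while curators used its descendants or regulators for real biology in another. Developmental terms are prone to this, since both animals and plants have something called an epidermis. There we would construct the allowed vocabulary upward from the clade's experimental annotations and examine conflicts one by one.

Now look at which branch is being removed here. It is the plastid, a physical organelle that sheep lack. Its descendants are kinds of plastid and parts of plastids. An animal with no chloroplast cannot have a chloroplast stroma, so there is no sheep biology hidden underneath. The proposal is right, and we carry it out in the ordinary way.

First, load the ontology release that the predictor used, so that the identifiers agree. Second, collect the plastid term and everything below it through "is a" and "part of" links. Third, delete the predictions to those terms, keeping a copy of the raw file and a count of the deletions. Notice that we delete labels, and each protein keeps whatever other assignments it has. Fourth, apply the same filter to the background, which should be the genes expressed well enough to have been tested. Finally, run the enrichment and correct for multiple testing.

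Someone usually asks whether these proteins are really mitochondrial. Some may be, because the targeting signals for the two organelles resemble each other. You would need separate evidence before relabeling them, such as the known location of a mouse or human ortholog.

In the methods section, the researchers should name the release, the branch removed and the number of predictions affected. Then they can get on with their question about diet.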